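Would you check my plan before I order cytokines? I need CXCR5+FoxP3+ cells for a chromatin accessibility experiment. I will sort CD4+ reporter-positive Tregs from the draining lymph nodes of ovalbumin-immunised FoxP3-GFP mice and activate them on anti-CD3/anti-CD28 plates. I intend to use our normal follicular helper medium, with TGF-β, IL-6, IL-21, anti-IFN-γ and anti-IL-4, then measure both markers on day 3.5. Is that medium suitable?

Yes, your normal medium suits these cells. IL-6 and IL-21 cause trouble when you start from naive mouse CD4 cells, which finish with almost no FoxP3 and need TGF-β and the two blockers alone to become Tfr-like. Tregs induced in culture have a similar difficulty, as the CXCR5+ cells they give in your mixture mostly lack FoxP3.

You are starting with Tregs sorted from immunised mice. They retain FoxP3 and gain CXCR5 strongly in TGF-β with IL-6 and IL-21. They also yield double-positives without those two interleukins, but that gives you no reason to rewrite a protocol your lab already runs.

Check the purity of the sort as you ordinarily would, and seed the cells onto the coated plates with the complete medium present from the beginning. At day 3.5, stain an aliquot for CXCR5 and intracellular FoxP3 with your routine gating controls. Then sort the live CXCR5+GFP+ cells from the remainder for your chromatin preparation. Go ahead and order all three cytokines.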